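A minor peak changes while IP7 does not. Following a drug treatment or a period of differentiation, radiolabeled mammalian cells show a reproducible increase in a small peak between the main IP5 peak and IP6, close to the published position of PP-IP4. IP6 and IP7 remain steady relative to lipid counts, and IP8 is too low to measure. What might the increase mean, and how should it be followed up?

My best bet is a minor IP5 isomer. On SAX, I(2,3,4,5,6)P5 and its inseparable enantiomer I(1,2,4,5,6)P5 elute between the main IP5 peak and 5PP-IP4, and an unidentified species can run with 5PP-IP4 itself, so a published position cannot identify your peak. Steady IP7 also argues against a general change in IP6K or DIPP activity, since both act on both pyrophosphate pathways. Increased IP6 dephosphorylation, perhaps by MINPP1, could supply an isomer without visibly denting the large IP6 pool.

The next possibility is real PP-IP4 rising because its precursor, IP5, has risen. Selective regulation of PP-IP4 comes last. I would follow up in this order:

1. Recheck the existing traces. If there are two minor peaks, integrate them separately. A constant ratio of the peak to main IP5 suggests precursor supply or, if they are poorly separated, tailing.

2. Digest control and treated extracts with DIPP1, which is the most informative test. Split each neutralized extract into mock and enzyme halves, starting with about 1 µg of enzyme for an hour at 37°C, near pH 7, with magnesium 1 to 2 mM above the EDTA. Loss of endogenous IP7 shows that the enzyme worked, but check a parallel PP-IP4 spike too. An increase that survives complete digestion points to an IP5 isomer, while one that disappears supports PP-IP4.

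3. Make that standard from labeled IP5 with IP6K1 and an ATP-regenerating system, and make I(2,3,4,5,6)P5 from labeled IP6 with IP6K1 and ADP. Run each mixed with extract on a shallower gradient, collecting 0.25 to 0.5 minute fractions. Separation excludes that assignment, although comigration does not prove it.

4. If you cannot get DIPP1, deplete IP6K1 and IP6K2, or try 10 µM TNP for two hours, confirming that IP7 falls. Real 5PP-IP4 should fall too, though even complete IP6K loss can leave a remnant there and raise the earlier minor IP5 peak.

If the peak is resistant, compare it with IP5 isomer standards and test MINPP1 knockdown. For differentiation experiments, also check that the increase survives longer labeling, because growth arrest changes how quickly pools equilibrate. Keep extracts cold and neutralize promptly, and report the peak as unassigned until these tests are done.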